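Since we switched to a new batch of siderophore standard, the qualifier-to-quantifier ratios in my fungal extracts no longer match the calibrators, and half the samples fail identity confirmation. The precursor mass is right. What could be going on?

Most likely the new standard contains a different isomer or a coeluting isobaric impurity, which would shift your reference ratio without changing the precursor mass. Check historical ratios first. If only the calibrators moved, suspect the standard.

Inject the old lot, new lot, an extract and a spiked extract on a shallower gradient, collecting full product spectra. A shoulder, shifted retention or different fragments points to composition, so request a replacement and confirm against the old lot or an independent standard meanwhile. If you monitor a protonated, iron-free ferrichrome with anhydromevalonyl groups, check for a cis/trans swap: trans (desferrirubin) shows a strong hydroxyornithine loss (130.074 Da), while cis (desferrirhodin) mainly sheds successive acyl groups (112.052 Da).

If tenfold dilution restores the ratio, the new stock is probably stronger and saturating the quantifier, so recheck its concentration and iron loading. If the samples moved instead, look for matrix interference and improve separation or change qualifier. Keep your acceptance window unchanged, and reprocess once the reference is sound.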